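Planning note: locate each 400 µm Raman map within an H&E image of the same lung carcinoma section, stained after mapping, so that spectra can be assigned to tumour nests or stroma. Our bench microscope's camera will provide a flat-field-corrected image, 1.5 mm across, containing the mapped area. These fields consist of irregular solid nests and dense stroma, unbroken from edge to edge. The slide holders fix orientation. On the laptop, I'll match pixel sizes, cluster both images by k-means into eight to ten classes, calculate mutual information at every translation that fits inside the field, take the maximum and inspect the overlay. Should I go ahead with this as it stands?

The error that would matter is a convincing maximum at the wrong position, which would give spectra the wrong tissue labels. Mutual information can be drawn to a boundary between tissue and empty glass, or to an illumination gradient that clustering turns into false structure. Your fields are unbroken tissue and the image is flat-field corrected, so neither has much to act on. Spurious scores from small overlaps are also excluded, because every translation you test contains the whole map.

A lookalike region could win if the tissue were repetitive, but irregular nest outlines are unlikely to recur across 400 µm within a 1.5 mm field. A map lying wholly inside one nest would be located less precisely, although that would be apparent in the overlay and would have little bearing on a tumour or stroma assignment.

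The two sets of clusters will not correspond one to one, but mutual information only needs them to be statistically related. Cellular tumour and collagen-rich stroma differ strongly in both Raman spectra and staining, and eight to ten classes should preserve that contrast. Even at a coarse 10 µm step, you would have 1,600 pixels for at most 100 joint classes, so chance associations should be small beside a true match.

That leaves geometry, since you search only translations. The holders fix orientation, and a residual rotation of one degree would move the map's corners by only about 5 µm. Staining can shrink tissue slightly, but this is the same section, attached to its slide, so any mismatch should mainly affect a thin margin at the nest borders. A tear or lifted patch large enough to mislabel whole regions would show when you inspect the overlay.

The risk of an unnoticed misregistration is low for these fields. Go ahead as it stands.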